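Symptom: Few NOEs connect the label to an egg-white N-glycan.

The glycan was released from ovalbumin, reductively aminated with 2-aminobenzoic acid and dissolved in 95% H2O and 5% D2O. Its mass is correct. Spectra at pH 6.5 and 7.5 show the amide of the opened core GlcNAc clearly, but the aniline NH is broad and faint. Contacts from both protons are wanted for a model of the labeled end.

Likely cause: The sample is not alkaline enough. Protonation probably keeps the aniline NH exchanging even in weak base. Generic rates predict losing the amide above pH 9, but it can remain useful there.

Remedy: Extend the 1D series to roughly pH 10 at the planned NOESY temperature, for example through 8.0, 8.5, 8.8, 9.1, 9.4, 9.7 and 10.0. The best starting guess is 9.4, but it derives from just one hyaluronan compound, so let your spectra decide. Track the two linker protons separately from the other amides, and record the NOESY where the fainter of the pair is strongest. Try cooling if it remains marginal.

Do not shorten the series by calculation. The exchange rates match at pH = [pKw + log10(kA/kB)]/2, where kA is the aniline's acid-catalyzed constant and kB is the amide's base-catalyzed constant. Misjudging each tenfold can displace the result by a full unit.

Verification: Assign proton and carbon shifts at the selected pH and at 6. If they differ appreciably, the model may represent only the alkaline form. Keep unlabeled reducing glycans out of these conditions, because base can degrade them.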